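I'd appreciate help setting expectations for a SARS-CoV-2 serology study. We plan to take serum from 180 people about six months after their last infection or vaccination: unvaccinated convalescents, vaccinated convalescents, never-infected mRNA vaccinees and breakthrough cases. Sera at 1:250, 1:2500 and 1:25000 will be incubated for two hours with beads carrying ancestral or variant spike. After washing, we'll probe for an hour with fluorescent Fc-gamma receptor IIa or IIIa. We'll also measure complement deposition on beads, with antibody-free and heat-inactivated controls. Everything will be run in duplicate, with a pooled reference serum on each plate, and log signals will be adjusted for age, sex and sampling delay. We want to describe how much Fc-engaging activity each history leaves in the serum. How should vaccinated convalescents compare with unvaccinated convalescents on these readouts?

Vaccinated convalescents should give clearly higher signals for Fc-gamma receptor IIa binding, IIIa binding and complement deposition. Vaccination recalls the memory B cells laid down by infection, raising spike-specific IgG, especially IgG1, and broadening variant recognition. Both groups will have waned by six months, but the vaccinated group should remain ahead on ancestral and variant spike, with some overlap between individuals. Signals will generally be lower on the more distant variants.

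Much of that advantage may simply reflect more antibody on the beads, since all three readouts rise with the amount bound. This would matter if you wanted to claim that each antibody engages receptors or complement better, for which you would need to account for spike-specific IgG levels. Your aim, however, is to describe how much activity the serum holds, and antibody abundance is a real part of that. Adjusting it away would remove much of the difference you want to measure.

The size of the gap will depend on dilution. Strong sera may saturate at 1:250 and weak sera may approach background at 1:25000, so compare groups where both are in range. Complement deposition needs closely packed antibodies and will probably fall away most steeply on dilution.

Expect vaccinated convalescents to exceed unvaccinated convalescents on all three readouts, and report this as greater spike-specific Fc-engaging activity per volume of serum.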